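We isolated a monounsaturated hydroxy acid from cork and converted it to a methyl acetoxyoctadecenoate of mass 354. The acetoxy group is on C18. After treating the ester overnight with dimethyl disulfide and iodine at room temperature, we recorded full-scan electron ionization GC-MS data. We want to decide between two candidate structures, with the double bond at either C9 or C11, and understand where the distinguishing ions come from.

The ions depend on which product forms, so begin with the chemistry. When acetate sits on a carbon directly beside the double bond, it can leave, probably through an allylic cation. The result is mainly two isomeric mono(methylthio) alkenes, with tris products minor even after four days. A free allylic alcohol mainly adds the reagent normally, although acid hydrolysis then leaves mostly thioethers too.

Here the acetate is on C18, separated from either candidate double bond by at least five methylene groups. The bond is isolated, and the ordinary interpretation applies.

1. Addition places one methylthio group, of mass 47, on each formerly olefinic carbon. The molecular ion is therefore 354 + 94 = 448. Find that peak first.

2. Ionization preferentially breaks the bond between the sulfur-bearing carbons. Each fragment contains one of those carbons, its hydrogen and its methylthio group, totaling 60, plus the attached chain.

3. For a double bond starting at carbon n, the ester-side chain contains the methyl ester group, of mass 59, and n − 2 methylenes. Its ion falls at 60 + 59 + 14(n − 2), which simplifies to 91 + 14n.

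4. The other fragment accounts for the remaining mass, 357 − 14n. Because it carries the acetate, it can also lose acetic acid, of mass 60.

5. A C9 double bond thus predicts m/z 217 and 231, with a secondary ion at 171. A C11 double bond predicts 245 and 203, with a secondary ion at 143.

6. Plot both sets, confirm that the complementary ions rise and fall together, and assign the position from the dominant pair summing to 448.

Since the sulfur atoms mark the original olefinic carbons, that pair answers the question directly. No separate hydrogenation is needed.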